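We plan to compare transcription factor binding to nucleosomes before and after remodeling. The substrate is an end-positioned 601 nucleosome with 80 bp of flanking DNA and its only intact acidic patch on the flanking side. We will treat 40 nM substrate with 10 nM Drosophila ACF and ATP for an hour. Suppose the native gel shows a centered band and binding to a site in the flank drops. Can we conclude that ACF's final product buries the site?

That conclusion requires the final position. With limiting ACF, this substrate can center early and move toward an end only overnight or over days, which could uncover the site.

We will first run a time course with 100 nM ACF and sample the 10 nM reaction overnight, keeping no-ATP and wild-type controls throughout. If the reactions disagree, bands keep changing or excess enzyme is unavailable, we will extend to about four days. If both stay centered, the one-hour design stands. If only the asymmetric substrate moves on, and only with ATP, we will attribute the protection to an intermediate and remeasure binding on the later product.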